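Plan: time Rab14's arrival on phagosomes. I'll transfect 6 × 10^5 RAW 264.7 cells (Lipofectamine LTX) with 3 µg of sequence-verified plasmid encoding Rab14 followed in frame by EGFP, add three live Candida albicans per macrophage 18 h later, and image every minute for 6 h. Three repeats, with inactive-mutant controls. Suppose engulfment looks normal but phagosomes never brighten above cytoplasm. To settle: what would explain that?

The likeliest explanation is that EGFP is on the wrong end of Rab14, preventing its membrane anchoring.

Rab14 ends in Cys-Gly-Cys, and these cysteines must be geranylgeranylated for it to attach to membranes. Rab14 followed by EGFP puts roughly 240 residues after a motif that normally sits at the extreme C terminus. The fusion should fluoresce but be poorly prenylated and remain largely cytosolic. Sequence verification only confirms that this design was built correctly. Engulfment would look normal because the cells retain their own Rab14 and uptake machinery.

Could overexpression be misdirecting the protein instead? Excess Rab can spill onto other compartments or raise the cytosolic background, but dim cells should then still show puncta and phagosomal rings. Failed anchoring predicts diffuse signal at every expression level, with no normal endosomal or Golgi pattern even before Candida is added. Inactive mutants tagged the same way will also look diffuse, so neither they nor further repeats will resolve this.

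Rebuild the wild type and mutants as EGFP-Rab14, keeping the native C terminus and stop codon. Confirm perinuclear and vesicular labelling in low-expressing cells, then repeat the movies, timing recruitment from closure of each phagosome. Staining endogenous Rab14 would provide an independent check. A negative result with the present construct says nothing about whether or when native Rab14 arrives.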